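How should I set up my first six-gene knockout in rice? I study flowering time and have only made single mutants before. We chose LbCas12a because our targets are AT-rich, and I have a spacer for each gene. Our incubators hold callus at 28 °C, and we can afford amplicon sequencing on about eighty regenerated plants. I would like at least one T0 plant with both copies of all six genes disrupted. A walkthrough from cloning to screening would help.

T0 genotypes arise while the integrated construct supplies nuclease and guides to dividing callus cells. A shoot inherits the edits present in its founding cells, and later edits make it chimeric. You need twelve alleles disrupted together, so modest shortfalls at each site leave few complete plants.

Since Cas12a processes arrays, the obvious choice is a compact run of repeats and spacers. In stable rice lines, however, that can leave most plants incomplete, even with its own strong promoter and a ribozyme at each end. The first two steps below matter most, and you need both.

1. Use separate strong Pol II promoters for nuclease and guides, with maize ubiquitin for the guides. Avoid one long U6 transcript.
2. Make six hammerhead-crRNA-HDV units, so that every guide has its own ribozyme pair, and join them in tandem by Golden Gate.
3. Only if size forces it, put the nuclease and an array ending in an extra direct repeat on one transcript. Expect fewer complete knockouts.
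4. Check the design locally. Other labs have had mixed outcomes, and the advice rests on few guide sets at 32 °C, warmer than your incubators. Compare it with your preferred alternative using identical spacers and at least 30 independent lines each. A few plants reveal only gross failure.
5. Classify every site by amplicon sequencing as wild type, monoallelic, biallelic or chimeric. Rank the constructs by f, the observed fraction of lines biallelic at all six.
6. Size further transformations at ln(0.05)/ln(1-f) lines or more for a 95% chance of one such plant. If f were 0.3, you would need nine.

Editing can be nearly complete with four targets, but expect it to fall as you add more. If one gene lags, try another spacer before rearranging the cassette, because distance from the promoter is the less likely cause.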